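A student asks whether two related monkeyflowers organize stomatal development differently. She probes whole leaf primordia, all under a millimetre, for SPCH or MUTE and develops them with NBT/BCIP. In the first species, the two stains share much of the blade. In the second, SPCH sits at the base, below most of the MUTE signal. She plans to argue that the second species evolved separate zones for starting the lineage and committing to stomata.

**1. Which observation carries her argument, and is it secure?**

Everything rests on SPCH being absent from the upper blade of the second species. Colour development can leave sparse expressing cells undetected, so the apparent separation could arise from detection alone. Good staining in the first species does not validate the second.

**2. What should she do before proposing an evolutionary change?**

She should remap both species by tyramide amplification, even with each gene on separate samples. After hybridization, she quenches and blocks, binds anti-DIG and a peroxidase-coupled secondary antibody, and develops with fluorescent tyramide. She then clears for two days in ClearSee plus 1% Calcofluor White and images from base to apex by confocal, with sense controls. For each positive epidermal cell, she plots distance from the base divided by primordium length against primordium length divided by mature leaf length.

**3. How should she interpret the new maps?**

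Distal SPCH cells within the MUTE region would undermine her claim. If SPCH stays basal at matched stages, with clear signal there and blank controls, the claim gains support. Either outcome is possible, because evidence for missed domains is slight and qualitative.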